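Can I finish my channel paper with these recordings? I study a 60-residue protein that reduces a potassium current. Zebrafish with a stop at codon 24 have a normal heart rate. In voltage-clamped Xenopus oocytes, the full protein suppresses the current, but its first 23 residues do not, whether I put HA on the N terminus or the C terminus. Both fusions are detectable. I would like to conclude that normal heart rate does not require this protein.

You need to record from the untagged allele first. Your fish can make a bare 23-residue peptide, and both of your constructs add nine residues to it. That could disrupt binding or localization at either end, even if the bare peptide is fully active. Detecting the fusions only shows that they accumulate.

In one oocyte batch, express the channel alone, with wild-type RNA, with the exact mutant RNA, and with nearly identical RNA that yields no peptide. For the last, put a stop at codon 2 and remove any downstream in-frame starts. Normalize currents at a fixed voltage to the channel-only group, then compute (no peptide − mutant)/(no peptide − wild type). Roughly zero supports lost suppression, and roughly one means the allele still works.

Next, measure heart rate in fish that make no peptide. If it is normal, your conclusion holds for those conditions. If only these fish are affected, try rescuing them with the untagged fragment. Precedent for this problem is sparse, so your interpretation may be right, but these recordings cannot establish it.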